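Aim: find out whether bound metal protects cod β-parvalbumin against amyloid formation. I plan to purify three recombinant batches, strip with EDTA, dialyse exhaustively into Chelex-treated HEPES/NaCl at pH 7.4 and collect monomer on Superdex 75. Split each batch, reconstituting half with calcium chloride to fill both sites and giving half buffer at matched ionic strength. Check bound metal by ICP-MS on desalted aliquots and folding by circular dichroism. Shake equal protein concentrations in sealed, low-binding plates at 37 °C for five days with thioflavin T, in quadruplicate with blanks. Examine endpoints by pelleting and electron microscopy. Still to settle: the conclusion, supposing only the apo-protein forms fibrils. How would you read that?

My first question is whether the two halves would really differ in bound metal. Stripping and dialysis work easily for weak binders, but parvalbumin holds calcium with roughly nanomolar affinity and can scavenge traces from buffers and vessels. Chelex treatment limits that, and ICP-MS would reveal it. The same tight binding means the loaded protein should keep its calcium during desalting, so the measurement should be meaningful. Residual EDTA could compete for the added calcium, but exhaustive dialysis and gel filtration make substantial carryover unlikely, and underloading would again show in the metal analysis.

Next I wonder whether the loaded protein could aggregate unnoticed. Thioflavin T needs suitable binding grooves, and some fibrils give little signal. Pelleting and electron microscopy do not depend on the dye, so they should expose dim fibrils or amorphous precipitate. Small soluble oligomers could escape, which limits the claim to fibrils.

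Could something else favour assembly in the apo half? Both halves come from the same monomer pool, so they share any seeds or damage from stripping, and ionic strength is matched. Shaking promotes nucleation at the air–water interface, but both experience it. The apo-protein may be looser by circular dichroism, and might expose a cysteine and dimerise over five days. Those would be consequences of losing calcium, however, and therefore possible routes by which the effect operates.

I would go ahead as planned. If the metal checks hold and only the apo-protein forms fibrils in all three batches, I would be fairly confident that bound calcium protects cod β-parvalbumin against amyloid formation under these conditions, probably by stabilising the native fold. The remaining risk is overreading, since five days without fibrils cannot distinguish prevention from long delay, and the result would not establish what other metals do.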